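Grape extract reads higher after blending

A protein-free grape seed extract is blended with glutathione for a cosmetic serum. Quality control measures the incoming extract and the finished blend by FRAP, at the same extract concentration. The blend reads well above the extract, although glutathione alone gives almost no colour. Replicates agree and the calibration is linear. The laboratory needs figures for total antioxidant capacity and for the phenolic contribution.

The likely cause is assay bias from the thiol. In FRAP, a twofold molar excess of a barely responsive thiol can roughly double a phenol's signal, and some pairs approach fivefold. Phenol-poor blends suffer the largest relative errors. Subtracting a glutathione blank misses the interaction, and allowing one or two extra electrons per thiol tends to undercorrect it. The increase does not demonstrate biological synergy.

1. Measure extract and glutathione separately and together at several ratios, keeping each final concentration the same alone and mixed. Calculate percentage deviation as 100 × (mixture − sum)/sum.

2. Measure total capacity by CUPRAC, which is typically additive within about 5%. Combine 1 mL each of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate with 2 mL of diluted sample. Read at 450 nm after 30 minutes. ABTS is a poorer substitute, since it can deviate by a third either way.

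3. Measure the phenolic contribution by adding mercury(II) acetate before the assay reagent. Per mole of thiol, use about 2.5 moles for FRAP, 5 for CUPRAC or 10 for ABTS. This removes both the interaction and the thiol's own signal. Mercury is highly toxic and must go to hazardous waste.

4. If the thiol content is uncertain, try a series of mercury doses and choose the plateau where the solution remains clear. In FRAP, less than one equivalent leaves thiol unmasked and more than 2.5 causes turbidity. Both push the reading up.

5. Confirm that mercury does not change the blank and that a masked standard mixture matches the phenol alone within about 10%.

If a later formulation contains protein, do not rely on mercury. Use CUPRAC with pH 7 urea buffer in place of ammonium acetate, expecting deviations usually under 10% but occasionally approaching 20%. FRAP's behaviour with proteins is not established here.

These error sizes rest on a few pure compounds, with FRAP read after six minutes at room temperature, so use step 1 to establish them for your extract.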